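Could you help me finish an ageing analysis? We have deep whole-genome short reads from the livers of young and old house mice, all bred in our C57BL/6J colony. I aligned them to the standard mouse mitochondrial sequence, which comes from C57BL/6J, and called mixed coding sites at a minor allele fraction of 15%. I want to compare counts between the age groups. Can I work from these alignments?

Yes, you can. The choice of reference becomes a concern when some animals belong to a deeply divergent maternal lineage. Their apparent heteroplasmy can then be inflated, and they need remapping to a sequence from their own lineage. Both of your age groups come from the strain that supplied the reference, so that divergence is absent and another reference would add nothing.

Continue with the ordinary analysis. Remove duplicates, apply the same mapping and base quality filters throughout, and confirm that depth and callable coding positions are comparable between ages. Count mixed sites per mouse and compare the groups with a rank test, or with a model that accounts for the mother if you sampled littermates. Inspect unusually high counts for contamination, and show the comparison before and after any exclusions.

Check recurring calls for a contribution from nuclear copies of mitochondrial DNA. When you write up, state that a 15% threshold misses the rarer variants that make up much of age-related mutation.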